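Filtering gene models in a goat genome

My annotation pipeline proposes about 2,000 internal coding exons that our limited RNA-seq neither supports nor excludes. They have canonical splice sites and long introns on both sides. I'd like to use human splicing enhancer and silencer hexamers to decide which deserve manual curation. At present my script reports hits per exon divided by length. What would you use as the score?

Use (De − Di) / max(De, Di) for each list, with zero for no matches anywhere. De is the motif-covered fraction of the exon, minus 3 bases per end. Di is that fraction across two 100-base flanks, beyond the 20 bases preceding and 6 following the exon.

Your current score confuses favorable neighborhoods with exons. True exons usually rise above their introns in enhancers and, especially, drop below them in silencers, while false ones hover near zero.

The evidence is human, so first compare both scores on confirmed goat exons and repeat-free pseudo-exons.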